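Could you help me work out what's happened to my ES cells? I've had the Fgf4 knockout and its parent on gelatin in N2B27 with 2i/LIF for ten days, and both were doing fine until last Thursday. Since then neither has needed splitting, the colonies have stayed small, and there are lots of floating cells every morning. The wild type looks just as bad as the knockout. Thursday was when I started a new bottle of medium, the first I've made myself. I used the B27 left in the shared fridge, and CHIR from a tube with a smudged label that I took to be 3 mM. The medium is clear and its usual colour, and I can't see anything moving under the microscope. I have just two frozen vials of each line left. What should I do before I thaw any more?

The new medium is almost certainly responsible, since both lines failed together when you started it. Keep your vials frozen and move the surviving cells into a colleague's working 2i/LIF today.

These are the suspects, likeliest first:

- The CHIR dose may be wrong. Stocks are often 10 mM, which would give you 10 µM instead of 3 µM, enough to harm the cells. Replace it with a labelled stock.
- The B27 may have deteriorated, as it only keeps for a couple of weeks once thawed. Use a fresh frozen aliquot.
- Something may have been omitted or misdiluted. Check your recipe with someone: 1:1 DMEM/F12 and Neurobasal, 0.5× N2, 0.5× B27, 2 mM glutamine, 0.1 mM 2-mercaptoethanol, 1 µM PD0325901, 3 µM CHIR and 1,000 U/ml LIF. Neat mercaptoethanol is about 14 M, so it is easily overdosed.

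Remake the bottle with all of these corrected, and compare it with the borrowed medium on healthy spare ES cells for three days. To identify the culprit, add one well with the old CHIR and another with the old B27.

Feed your survivors daily, and replate into a smaller well if they're sparse. If they haven't improved in four or five days, test for mycoplasma, then thaw one wild-type vial into proven medium. Follow with the knockout once that grows, and freeze five or more vials of each before experimenting.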